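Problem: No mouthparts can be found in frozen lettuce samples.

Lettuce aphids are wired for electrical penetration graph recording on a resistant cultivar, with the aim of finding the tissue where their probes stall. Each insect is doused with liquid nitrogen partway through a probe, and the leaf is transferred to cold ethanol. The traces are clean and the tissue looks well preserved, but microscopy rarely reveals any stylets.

The stream is probably sweeping the aphids away and extracting their stylets. Anchor the leaf and tether to one rotatable holder, let the aphid grip, and turn it to hang underneath. Confirm that probing continues, then pour onto the top face so that the blade protects the insect. Even so, expect embedded stylets in only a third to a half of attempts. This remedy comes from experience with small aphids on thin melon leaves. Thick lettuce ribs may freeze too slowly, so compare retention and tissue preservation before using it there.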